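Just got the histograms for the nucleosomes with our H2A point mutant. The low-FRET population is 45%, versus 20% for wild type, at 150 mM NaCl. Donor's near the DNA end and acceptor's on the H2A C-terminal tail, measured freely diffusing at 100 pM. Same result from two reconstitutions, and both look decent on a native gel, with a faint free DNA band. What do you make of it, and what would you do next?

The mutant probably destabilizes the nucleosome, but these labels can't distinguish DNA end unwrapping from H2A/H2B dimer loss, which is common at 100 pM and 150 mM NaCl. Your gel, run at much higher concentration, could miss that.

I'd check in this order:

- Gate on stoichiometry, if you have alternating excitation. Free DNA and particles lacking an active acceptor can inflate the low-FRET peak. Compare labeling efficiencies too, since particles labeled only on the distant H2A may give lower FRET.
- Add 10 to 50 nM unlabeled nucleosomes, keeping the labeled ones at 100 pM. This is the most informative test: if 45% falls toward 20%, you have dilution-driven disassembly. If it holds, unwrapping is likelier.
- Split your existing recordings by time. A growing low-FRET fraction suggests disassembly, so use passivated chambers and 0.1 mg/mL BSA, and dilute just before measuring.
- Titrate both samples from about 10 to 600 mM NaCl. Convergence at low salt and a lower mutant midpoint support destabilization. A constant offset suggests labeling or positioning differences.

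If the difference survives, move the acceptor to the DNA near the dyad, since the mutation could simply reposition the flexible H2A tail. Faster restriction enzyme cutting near the DNA end would confirm unwrapping independently of the dyes.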